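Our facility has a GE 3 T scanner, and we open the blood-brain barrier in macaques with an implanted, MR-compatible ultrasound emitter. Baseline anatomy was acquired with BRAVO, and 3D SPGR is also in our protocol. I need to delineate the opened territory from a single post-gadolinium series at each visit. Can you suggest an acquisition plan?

Run T1 CUBE, GE's counterpart to T1-SPACE, a 3D variable-flip-angle turbo spin echo. Aim for TR 700 ms and the available TE closest to 6.4 ms, then delineate enhancement after registration to baseline.

BRAVO, like MPRAGE, has tissue contrast that can mask slight leakage. SPGR reduces this but still displays intravascular gadolinium, enlarging the apparent territory. CUBE adds flow suppression, helping you isolate the agent that actually escaped.

Results from different sites disagree, and settings may not transfer exactly. At early visits, compare it with SPGR, looking for darkened vessels and clean unsonicated tissue.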